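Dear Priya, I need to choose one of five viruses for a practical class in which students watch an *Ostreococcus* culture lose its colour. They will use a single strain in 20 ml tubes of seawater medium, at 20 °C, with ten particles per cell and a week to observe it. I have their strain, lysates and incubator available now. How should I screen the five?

Choosing by a susceptibility test raises the question of whether its verdict will hold elsewhere. Results can change with the setup: a virus that leaves an *Ostreococcus* strain standing in liquid may clear it in soft agarose, so tubes alone can understate host range.

For that to mislead you, though, the verdict must be carried beyond the format tested. You can screen in exactly the conditions the students will use, and a virus that clears only lawns would be no good to them.

Just use the class tubes. Infect replicate cultures at ten particles per cell, include uninfected controls, and follow them for the week. Take the virus that bleaches them most clearly and consistently.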